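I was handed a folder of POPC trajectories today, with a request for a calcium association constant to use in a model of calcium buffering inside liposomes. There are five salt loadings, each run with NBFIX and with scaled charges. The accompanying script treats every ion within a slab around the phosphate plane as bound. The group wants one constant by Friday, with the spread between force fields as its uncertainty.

The constant will inherit whatever I define as bound. A slab includes hydrated ions that merely share a depth with the headgroups. NBFIX suppresses contact while letting such ions remain, so the script could make the models agree and give me a falsely small uncertainty.

I will replace it with a distance test. An ion counts once per frame if any phosphate or ester carbonyl oxygen is within 0.325 nm, using periodic distances. I need to confirm that cutoff at the first calcium–oxygen radial distribution minimum for each model. The mean count divided by all lipids gives the coverage.

I also need free calcium, which is 55.5 M times the calcium-to-water ratio far from the bilayer. Then I can fit coverage against free concentration separately for each force field, provided ions come and go many times.

I should not average the two constants. On phosphatidylcholine, I expect scaled charges to fall a little below experiment and NBFIX well below it. I will overlay an experimental isotherm and pass on the better-supported value.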